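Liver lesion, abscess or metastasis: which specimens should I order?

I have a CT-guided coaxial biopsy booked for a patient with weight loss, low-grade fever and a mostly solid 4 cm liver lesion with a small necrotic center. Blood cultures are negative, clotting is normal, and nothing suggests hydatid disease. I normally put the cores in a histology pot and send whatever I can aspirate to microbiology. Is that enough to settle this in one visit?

Divide the aspirate and have part of it processed in formalin as a cell block. Your cores could contain only necrosis or the inflamed tissue beside a tumor, while the syringe picks up malignant cells. Microbiology will not look for those. A block misses more cancers than cores do, but the two tend to fail in different patients.

Here is the order I would use.

1. Ask both laboratories for their minimum volumes, as there is no established best split.
2. Cut two or three cores from the solid part, place them in 10% formalin, and ask for organism stains too.
3. Take out the gun and check the tip against the planning images, since bleeding can distort the apparent target.
4. Connect a 10 mL syringe straight to the introducer and aspirate before you pull out. This needs no further puncture. Try it even if coring failed, as long as the patient is stable.
5. Set aside the unfixed, sterile portions first. Cover bacteria, including anaerobes, plus fungi and mycobacteria, and add tuberculosis PCR if that is plausible.
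6. Fix what is left for the block, even if the cores look excellent. It can also support immunohistochemistry.
7. Treat cancer in either preparation as a positive biopsy. If both are negative and the imaging remains worrying, keep investigating even if something grows, because tumors can be infected.

For lung lesions, the block may cut missed cancers by around half. Support for that figure is limited, and I would not assume it holds in the liver. Extra cores or culture of a fresh core remain reasonable, and any added risk from aspiration is unmeasured. To see what you gain, log the two results separately and work out the share of eventually confirmed cancers that only the block detected.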